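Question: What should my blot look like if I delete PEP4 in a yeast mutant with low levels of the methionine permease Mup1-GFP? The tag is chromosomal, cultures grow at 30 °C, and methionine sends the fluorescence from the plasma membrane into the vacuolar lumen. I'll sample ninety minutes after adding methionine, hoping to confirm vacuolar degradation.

Best answer: Inferring a mechanism from one mutation is risky when an unmeasured side effect could give the same result. A mutation intended to separate BRAF kinase dimers, for instance, also loosens the binding of certain inhibitors, confounding a lost response. Likewise, pep4Δ can restore soluble proteins that are never seen in the vacuole, possibly by changing nutrient signals.

That ambiguity requires delivery to be in doubt. Yours is a membrane cargo that visibly reaches the lumen, where the standard interpretation holds. With Pep4, expect the full-length band to weaken and free GFP to appear near 27 kDa. Without it, expect more intact fusion and little free GFP. Read that pattern as vacuolar degradation.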